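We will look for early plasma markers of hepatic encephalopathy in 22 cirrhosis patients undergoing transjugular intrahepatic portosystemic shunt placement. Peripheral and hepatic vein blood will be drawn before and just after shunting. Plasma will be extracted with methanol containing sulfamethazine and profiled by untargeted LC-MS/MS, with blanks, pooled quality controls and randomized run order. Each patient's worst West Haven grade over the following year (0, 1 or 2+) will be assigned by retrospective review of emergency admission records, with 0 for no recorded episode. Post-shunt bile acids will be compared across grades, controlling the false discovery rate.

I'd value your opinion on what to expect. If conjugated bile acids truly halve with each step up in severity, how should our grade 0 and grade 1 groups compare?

Your sample handling should preserve a twofold difference. Methanol precipitates albumin and releases bile acids without appreciably breaking their conjugates, and sulfamethazine is added equally to every sample. It won't correct bile acid ion suppression exactly, but that is unlikely to track grade.

The step that does more than intended is the record review, which also selects for illness bad enough to reach hospital. Grade 1 means subtle inattention or disturbed sleep, which rarely prompts an emergency admission and is easily missed during one. After shunting it is common, so your grade 0 group will probably contain many true grade 1 patients. Your recorded grade 1 group will be a few people, often admitted for something else and unreliably graded.

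As a rough illustration, if half of grade 0 is really grade 1, the twofold gap shrinks to about 1.4-fold. Undergraded overt episodes could push the other way, but unpredictably.

I would expect your grade 0 and grade 1 groups to overlap heavily, with grade 1 perhaps somewhat lower but no clean halving, and probably no significant difference among 22 patients. That would not refute the gradient. Make 0–1 versus 2+ your main comparison, or add scheduled cognitive assessments if grade 1 matters.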